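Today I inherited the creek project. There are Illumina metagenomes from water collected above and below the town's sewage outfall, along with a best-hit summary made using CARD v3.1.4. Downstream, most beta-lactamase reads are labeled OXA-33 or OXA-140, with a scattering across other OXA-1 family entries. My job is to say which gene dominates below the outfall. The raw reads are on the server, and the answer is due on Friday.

I could copy both names or simply call it OXA-1, but neither choice accounts for what those references contain. In this version, both are OXA-4 with part of the sequence missing, so a single gene could explain them.

I'll first align the family's entries and verify which full-length allele contains both exactly. That makes OXA-4 my candidate, whatever its rank. Then I'll assemble the downstream samples and see whether the complete gene distinguishes it from its relatives. Until then, my answer is "an OXA-1 family gene, probably OXA-4, seen through the partial entries OXA-33 and OXA-140."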